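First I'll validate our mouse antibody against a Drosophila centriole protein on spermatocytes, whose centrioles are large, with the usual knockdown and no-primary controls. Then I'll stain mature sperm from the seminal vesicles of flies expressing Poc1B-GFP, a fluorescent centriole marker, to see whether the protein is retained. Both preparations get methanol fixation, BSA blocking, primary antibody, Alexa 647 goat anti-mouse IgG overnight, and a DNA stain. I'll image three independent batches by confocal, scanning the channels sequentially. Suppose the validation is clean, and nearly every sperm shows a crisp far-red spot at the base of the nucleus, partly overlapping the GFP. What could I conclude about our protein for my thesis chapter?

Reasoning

Bleed-through from GFP is an unlikely source of the far-red spot, because the two fluorophores are spectrally far apart and scanned sequentially. Partial overlap is also unremarkable. Centriole proteins occupy different subregions, and small chromatic offsets matter at this scale, so the position is compatible with a centriolar signal.

What produces that signal is less certain. Clean knockdown and no-primary controls establish specificity in spermatocytes, but as described, neither is performed on mature sperm. During sperm formation the centrioles are remodelled, the nucleus condenses and most cytoplasm is discarded. The neck therefore presents a compact structure with binding surfaces that the validation never tested, even though fixation and blocking are identical.

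The secondary antibody could bind there directly. Alexa 647 is a negatively charged dye, its conjugates can stick to basic or densely packed material, and overnight incubation gives such binding time to accumulate. BSA does not reliably prevent this. Binding to a tiny structure present in every sperm would give a crisp spot beside the GFP in nearly every cell, just as retained protein would. Three batches would reproduce either result equally well.

The primary antibody could likewise recognise another protein that appears or becomes exposed only in the mature neck. Omitting the primary would reveal secondary binding or autofluorescence, but only removing the target would test this cross-reaction. An artefact is thus a real possibility, although these images could not say how probable it is.

The supportable conclusion is that the protein localises to spermatocyte centrioles, while the staining procedure gives a signal of unconfirmed identity near the sperm centriole. Before the chapter claims retention, mature Poc1B-GFP sperm need two controls with the same overnight incubation and imaging settings: a no-primary sample and, if sperm still form, a target-depleted sample. A spot that persists without primary cannot count as evidence of the protein, whereas one that disappears without primary and fades with depletion would make retention very likely.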